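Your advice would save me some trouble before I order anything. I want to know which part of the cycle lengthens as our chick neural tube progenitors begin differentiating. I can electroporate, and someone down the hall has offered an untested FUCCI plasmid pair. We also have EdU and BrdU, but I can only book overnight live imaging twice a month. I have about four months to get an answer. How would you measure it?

I'd use cumulative EdU labeling in fixed embryos as the main experiment. It gives you phase lengths without depending on untested plasmids or scarce imaging nights. G1 is the likeliest to lengthen, but S and G2 can change too.

Choose one axial level and compare stages before and during neurogenesis, such as HH12 and HH20. Apply EdU in ovo (try 50 to 100 µl of 0.5 mM), replenish every three to four hours, and collect four or five embryos at 0.5, 2, 4, 8, 12 and 16 hours, extending until labeling plateaus. Count Sox2-positive, HuC/D-negative cells within one domain, such as Olig2. The plateau gives the growth fraction, while the intercept and time to plateau give S and total cycle length.

For G2, collect every 30 minutes over the first three hours and find when half the phospho-histone H3-positive mitoses are labeled. Mitotic index gives M, and subtraction gives G1. Pilot the dose first, because excess EdU slows cycling.

If embryos are limiting, give EdU, then BrdU 90 minutes later, and fix after another 30 minutes. This estimates S and total length more roughly, and needs the MoBU-1 antibody to avoid EdU cross-reaction.

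Allow one month for pilots and two for data. Meanwhile, test the FUCCI pair against an EdU pulse, and book confirmatory slice imaging only if it works.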